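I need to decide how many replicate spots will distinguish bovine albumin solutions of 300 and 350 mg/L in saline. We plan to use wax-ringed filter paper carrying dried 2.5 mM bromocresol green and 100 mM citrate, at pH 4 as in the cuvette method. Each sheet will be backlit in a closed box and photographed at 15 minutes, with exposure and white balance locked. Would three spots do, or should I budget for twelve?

Changing room light is the obvious worry, but the closed box and locked camera deal with that.

The replicate count depends on the calibration slope, and that rests on conditions imported from a liquid assay. Indicators dried on paper can respond weakly at the acidity that suits them in solution. The cause isn't established, so I can't calculate a correction from a pKa.

Our pH 4 is such an import, and the buffer is heavy for this dye. My 50 mg/L difference will probably produce a needlessly small colour change. With equal scatter, half the slope demands four times the spots, so I could waste many sheets or declare the comparison impractical.

Bromocresol green on filter paper can be two to three times more responsive at pH 5, so I'll start there, in 10 mM citrate. Expect 50 mM to cost about a third of the slope and 100 mM to bend the line. I'll calibrate in triplicate at pH 4, 5 and 6 in one session, checking linearity on both sides of my samples and ignoring how yellow the blank is. Then I'll calculate the replicates from the chosen condition's slope and scatter.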